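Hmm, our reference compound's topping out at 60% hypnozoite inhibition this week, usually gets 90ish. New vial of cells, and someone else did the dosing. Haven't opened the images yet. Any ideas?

My first bet is a dosing difference, with the new cells second, but open the images before changing anything. Compare a few vehicle and top-dose wells with your last good run, along with the raw parasite and host nuclei counts.

If the monolayers look good and the survivors are convincing hypnozoites, ask whoever dosed to walk you through the stock, dilutions, volumes and days. A curve shifted to the right suggests underdosing, while a true plateau at 60% fits better with a missed dose, shortened exposure or early fixation. Uneven replicates point to pipetting.

If the top doses have lost roughly 20% or more of their nuclei, consider overdosing or more sensitive cells. Toxicity can lower apparent inhibition, possibly because sick hepatocytes fail to clear damaged parasites. If lower, nontoxic doses inhibit better, refit without the toxic points that rebound, keeping them on the plot.

If the vehicle wells look patchy or have few parasites, suspect the cells or the infection, since low counts make percentages noisy. Check the thaw viability and lot number. A new vial from the same lot should behave similarly, but a different donor can change drug metabolism, which matters especially for primaquine and its dependence on CYP2D6.

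If the supposed survivors are debris or background specks, correct the analysis thresholds and reanalyse the whole plate, which may rescue the run.

Should nothing stand out, repeat the reference curve with fresh and current stock side by side, with the usual person dosing and both cell lots if they differ. If every arm still stops at 60%, look at the parasite isolate. Until then, treat this week's inactive compounds as unconfirmed.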